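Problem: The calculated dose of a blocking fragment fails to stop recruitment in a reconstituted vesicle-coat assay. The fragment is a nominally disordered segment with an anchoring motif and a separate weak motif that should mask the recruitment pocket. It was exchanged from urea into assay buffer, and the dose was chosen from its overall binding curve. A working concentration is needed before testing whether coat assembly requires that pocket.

Possible cause: Urea may have lastingly disturbed the arrangement that lets both motifs engage. Anchoring survives, so overall affinity overstates pocket blockade.

Remedy: Repurify cold, without denaturant or heat, before raising the dose. Titrate old and new batches against a pocket-specific fluorescent probe, and check their intact masses to exclude truncation. Much stronger competition by native material, with little change in overall affinity, implicates the preparation. Choose the dose from native pocket competition, allowing for the competing coat protein. Evidence for this fault is limited, so confirm it before discarding stock.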